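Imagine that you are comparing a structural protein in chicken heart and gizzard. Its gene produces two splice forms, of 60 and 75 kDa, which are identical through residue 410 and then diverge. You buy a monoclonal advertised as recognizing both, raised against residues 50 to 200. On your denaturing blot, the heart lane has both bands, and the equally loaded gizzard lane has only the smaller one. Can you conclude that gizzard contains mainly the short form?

Yes, you can. You would question a claim to recognize both forms if the immunogen extended into alternatively spliced sequence, because the antibody might then bind something that one form lacks. In that case you would align each protein with the whole immunogen and test the partial matches. But look at our numbers. The immunogen ends at residue 200, more than two hundred residues before the proteins diverge, so both contain all of it. Read the blot in the ordinary way: the short form predominates in this gizzard sample.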